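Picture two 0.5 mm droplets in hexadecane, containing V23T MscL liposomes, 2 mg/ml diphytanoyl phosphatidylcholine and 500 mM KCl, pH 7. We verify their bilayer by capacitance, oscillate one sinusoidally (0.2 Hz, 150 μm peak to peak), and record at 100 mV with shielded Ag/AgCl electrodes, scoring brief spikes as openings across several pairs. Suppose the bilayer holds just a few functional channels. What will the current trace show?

We expect a smooth 0.2 Hz background current, interrupted on some cycles by brief channel openings near maximum compression. Deforming the droplets raises the tension in their monolayers and shared bilayer, and V23T MscL opens at lower tension than the wild type. With only a few channels, we should resolve individual events, roughly tens to hundreds of picoamperes for partial openings and several hundred for full ones.

Could the movement itself make spikes that we would miscount? Changing the bilayer area does produce a capacitive current. However, a capacitance swinging by roughly 100 pF either way at this frequency and voltage gives only about 13 pA, spread smoothly over a five-second cycle. It cannot resemble an abrupt step lasting milliseconds, and shielding limits electrical pickup. Lipid pores could give faster events, but diphytanoyl phosphatidylcholine forms tight bilayers that normally tolerate 100 mV well, and our slow deformation lets the interface adjust. Such pores also tend to vary erratically in size or grow until the droplets merge, whereas channels revisit the same conductance levels. A protein-free pair driven identically provides a simple confirmation, and should show only the smooth wave.

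The straightforward expectation therefore holds. Across pairs, we should see occasional discrete openings at recurring amplitudes, many of them subconductance states, clustered around peak compression and disappearing as the droplets relax.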